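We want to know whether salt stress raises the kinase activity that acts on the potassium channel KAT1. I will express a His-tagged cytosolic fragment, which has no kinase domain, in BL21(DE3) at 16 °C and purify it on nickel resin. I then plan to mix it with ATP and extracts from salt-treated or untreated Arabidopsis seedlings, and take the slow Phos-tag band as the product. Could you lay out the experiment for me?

Begin with the substrate. A His-tagged KAT1 fragment made this way has a slow band as purified, due at least partly to phosphate it already carries. Calling the entire band product would overstate what your extracts add.

1. Incubate two small samples of your preparation, one with alkaline phosphatase and one without. Run both on a gel containing 50 µM Phos-tag acrylamide and 100 µM MnCl₂, and on an ordinary gel to compare loading.

2. If a slow band gives way to the fast form, as you should expect, treat the batch. Incubate it with alkaline phosphatase for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. This increases the unphosphorylated form, and plant extracts can still phosphorylate the treated fragment. If your preparation instead gives a single band that phosphatase leaves in place, go straight to step 4.

3. Remove the phosphatase, which would otherwise work against the kinases. Repurifying on Ni-NTA beads and then dialyzing is one serviceable route.

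4. Set up the reactions from a single substrate preparation. You can use 2 µg substrate, 30 µg extract protein and 50 µM ATP for 3 hours at room temperature.

5. For each extract, stop one reaction at time zero, and also incubate substrate without extract. Some phosphate may outlast the treatment, and these lanes show how much slow band is present without added activity.

6. For each lane, divide the slow signal by the sum of slow and fast signals. Subtract the time-zero fraction to obtain the net shift.

7. To express the salt response, one option is to divide the slow band from treated seedlings by that from untreated seedlings. A shared starting shift cannot by itself create a difference, although this ratio does not tell you the amount added.

Conclude that salt raises net phosphorylation if its extracts reproducibly give a larger gain over time zero than the untreated extracts do.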